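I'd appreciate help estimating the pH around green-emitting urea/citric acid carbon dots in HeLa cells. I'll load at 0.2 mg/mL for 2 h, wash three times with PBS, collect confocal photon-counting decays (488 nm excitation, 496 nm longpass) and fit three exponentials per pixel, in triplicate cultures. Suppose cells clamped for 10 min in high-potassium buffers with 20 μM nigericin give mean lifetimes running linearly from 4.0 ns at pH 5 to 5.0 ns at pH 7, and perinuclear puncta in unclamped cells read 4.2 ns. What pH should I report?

The nigericin clamp was developed for small, soluble cytosolic dyes. It relies on the probe sensing the imposed pH quickly and behaving alike in clamped and unclamped cells. Carbon dots can instead bind protein and crowd into endosomes and lysosomes, so the first question is whether the clamp reaches them. Nigericin does enter internal membranes, 20 μM is a generous dose, and the dots' surface groups exchange protons rapidly. A badly failing clamp would tend to flatten the response, so a linear shift of a full nanosecond is reassuring, although a small offset in the vesicles remains possible.

Binding and crowding can also change lifetime independently of pH. That would seriously undermine a calibration in plain buffer, but yours uses internalised dots, so it already includes most of those effects. Taking the calibration values from comparable puncta, with the same fitting and definition of mean lifetime, keeps that match close.

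Cellular autofluorescence, mainly from flavins, will also pass your filter. As a rough estimate with intensity-weighted lifetimes, a 2.5 ns background would need to supply 15% of the photons to pull a true 4.5 ns (pH 6) down to 4.2 ns. HeLa autofluorescence at 488 nm is usually weak beside puncta loaded at this dose. It is also present in your calibration cells, so only a difference in its share would bias the reading. A difference that large is unlikely, as unloaded cells imaged at the same settings should readily show.

Your slope is 0.5 ns per pH unit, which gives 5 + (4.2 − 4.0)/0.5 = 5.4. I would report a pH of about 5.4 around the dots in perinuclear puncta, based on in-cell nigericin calibration, noting that each 0.1 ns of uncertainty corresponds to 0.2 pH units. That value is consistent with late endosomes or lysosomes.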